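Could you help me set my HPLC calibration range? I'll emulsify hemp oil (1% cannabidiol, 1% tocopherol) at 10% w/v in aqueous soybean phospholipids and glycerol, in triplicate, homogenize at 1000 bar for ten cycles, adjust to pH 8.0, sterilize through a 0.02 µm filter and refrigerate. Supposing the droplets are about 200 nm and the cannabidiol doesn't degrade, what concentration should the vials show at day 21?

By dilution alone, 10% w/v oil gives 100 mg of oil per mL, so you would expect about 1 mg/mL cannabidiol. However, a 0.02 µm filter has 20 nm pores, a tenth of your droplet diameter. It will retain the droplets and clog quickly, and because cannabidiol is barely water-soluble, it will stay behind with the oil. As written, any filtrate will contain only traces, whatever the storage time.

You probably meant 0.22 µm. Even that is tight for 200 nm droplets, so assay before and after filtration. With that change and good recovery, expect close to 1 mg/mL at day 21, and calibrate over roughly 1–100 µg/mL for samples diluted twentyfold.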